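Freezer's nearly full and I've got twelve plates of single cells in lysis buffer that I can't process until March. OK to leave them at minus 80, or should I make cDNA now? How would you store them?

Leave them at minus 80. Single cells in a guanidine buffer such as TCL, or a detergent buffer with RNase inhibitor, generally keep for months if frozen promptly and never thawed.

1. Check that each plate has a firmly applied foil seal rated for minus 80, working on dry ice.
2. Bag them in small labeled stacks at the back of the freezer, with a few in a second freezer if possible.
3. In March, thaw only what you can process immediately, spin before unsealing, and run one plate first.

I would make cDNA now only if the buffer has no RNase protection, the freezer is unreliable, or you need the space, since cDNA can go to minus 20. In that case, use your final protocol on all twelve to avoid a batch difference.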